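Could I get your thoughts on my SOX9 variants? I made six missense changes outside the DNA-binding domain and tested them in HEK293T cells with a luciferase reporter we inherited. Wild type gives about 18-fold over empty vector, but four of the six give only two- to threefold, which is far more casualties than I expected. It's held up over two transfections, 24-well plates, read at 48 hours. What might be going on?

I would first suspect that the four constructs make less protein, especially if both transfections used the same DNA preps. Poor preps or unintended mutations would reproduce just as well as real defects. Sequence the whole plasmids, prepare them afresh alongside wild type, and blot parallel wells with an antibody whose epitope you haven't changed. If verified constructs still give little protein, the variants may be unstable, so compare activity at matched expression.

If expression is normal, look at where the changes fall. SOX9 has a dimerization region just before the HMG box, roughly residues 60 to 100, and many SOX9 reporters use paired sites from Col2a1 or Col11a2 that depend on it. Variants there can fail on paired sites yet work on single ones. Sequence your inherited reporter to see which you have, then compare it with a single-site reporter, such as one using the Amh promoter.

Changes in the central or C-terminal transactivation domains could also be real losses, although four severe ones would be surprising. GAL4 fusions would test that directly, and immunofluorescence would check nuclear localization.

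For the next plate, try 10, 30 and 100 ng of each construct, keeping total DNA constant, with a known benign variant as a control. Inspect raw firefly and any Renilla counts separately, since a shifting normalizer can create apparent losses.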